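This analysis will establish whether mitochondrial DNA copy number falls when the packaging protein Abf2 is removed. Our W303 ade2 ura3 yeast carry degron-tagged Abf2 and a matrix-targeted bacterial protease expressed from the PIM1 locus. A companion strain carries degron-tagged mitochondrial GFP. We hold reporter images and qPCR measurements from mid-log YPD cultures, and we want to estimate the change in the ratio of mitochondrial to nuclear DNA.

The natural first move is to compare the existing ratios between strains with and without the protease. That could wrongly suggest that Abf2 is dispensable, because it was probably never removed. In ade2 yeast, mitochondrial Mesoplasma florum Lon degrades tagged proteins detectably only after adenine runs low and growth slows. Switching to the ADH1 promoter would not lift this requirement. We will therefore collect new samples.

1. We will prepare 0.67% yeast nitrogen base without amino acids, 2% glucose, 19 mg/L adenine, 380 mg/L leucine, 76 mg/L each of uracil and the other standard amino acids, and 7.6 mg/L para-aminobenzoic acid. We will add no further adenine, since 50 mg/L blocks degradation.
2. Fresh colonies will grow in 5 mL of medium in 50 mL tubes at 30°C and 180 rpm for 16–18 hours. They will not be diluted back, because they must exhaust their adenine.
3. Protease-free, degron-free and high-adenine controls will be collected at the same time. Untagged mitochondrial GFP brightens during induction, so an earlier sample is an inadequate baseline.
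4. Before harvest, we will look for reddening and confirm that most reporter cells have lost most of their GFP. We will avoid mCherry, whose channel picks up the vacuolar pigment, and verify Abf2 loss by blotting.
5. We will divide the DNA ratio of the depleted strain by that of the identically grown strain carrying the protease and untagged Abf2. This comparison matters because the protease alone can change mitochondrial DNA levels.

Cultures without confirmed depletion will be reported as uninformative about Abf2 function. Expression from PIM1 is gentler but less efficient, so any remaining protein will be reported alongside copy number. The adenine dependence has no known mechanism and rests mainly on reporter imaging, which makes the blot of our own target necessary.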